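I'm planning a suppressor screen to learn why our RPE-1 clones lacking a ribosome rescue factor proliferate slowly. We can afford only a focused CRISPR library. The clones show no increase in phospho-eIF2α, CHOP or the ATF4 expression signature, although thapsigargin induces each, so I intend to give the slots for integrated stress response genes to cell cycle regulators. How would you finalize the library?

Hold the order, because you may be discarding real suppressors. A persistent trickle of stress signaling can go unseen by that whole panel, and success with thapsigargin says little about its lower limit. Let ATF4 translation decide.

Build parental and mutant lines carrying ATF4's two upstream open reading frames in front of a red fluorophore, with a second copy of the promoter expressing GFP as an internal reference. Expose each to vehicle or ISRIB, titrating around 500 nM for 24 hours. Analyze roughly 5,000 single cells per condition by flow, on four independent days. From per-cell red/GFP, calculate R = condition median / that day's vehicle parental median. Plot red and green individually, since a shrinking denominator can mimic induction.

Also restore the factor as a blue fusion, with blue alone as the control. Keep the stress genes if R consistently tops 1 across clones and drops with both ISRIB and restoration. The assay has had little validation and lacks a threshold, so keep them if results are borderline too.

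Activation need not explain slow proliferation. Test that by following growth through about a week of ISRIB.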